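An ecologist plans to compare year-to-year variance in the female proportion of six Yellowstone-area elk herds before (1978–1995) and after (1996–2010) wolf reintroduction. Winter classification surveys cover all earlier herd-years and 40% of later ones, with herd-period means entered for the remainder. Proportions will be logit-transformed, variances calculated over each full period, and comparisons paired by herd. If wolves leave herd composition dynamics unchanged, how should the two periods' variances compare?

It helps to count how many values can actually contribute variation. Each herd has 18 observed years before reintroduction. Afterwards it has 15 years, of which about six are observed and nine are filled with their mean.

Those nine entries leave the average essentially intact, but they add almost nothing to the sum of squared deviations while still enlarging its divisor. Six real observations supply five degrees of freedom, yet the full-period calculation divides by 14. The expected later variance is therefore about 5/14, or 0.36, of its proper value, whereas the earlier variance suffers no such shrinkage. Taking the mean before the logit transformation shifts the filled values slightly off centre, but far too little to compensate.

Correlation between successive years could also lower the later variance if the surveyed years are bunched together. That depends on the survey schedule and is probably secondary to the nearly threefold reduction from filling gaps. Pairing by herd will not help, because every herd with gaps is biased in the same direction, which can make the artefact look convincingly consistent.

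With unchanged dynamics, you should expect the later variances to be roughly 35–40% of the earlier ones, falsely suggesting that wolves stabilized herd composition. Calculate variances from observed years only, accounting for their degrees of freedom, or fit a time-series model that allows missing years and survey error. The expected variances should then be about equal, although six later observations per herd will leave wide uncertainty.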